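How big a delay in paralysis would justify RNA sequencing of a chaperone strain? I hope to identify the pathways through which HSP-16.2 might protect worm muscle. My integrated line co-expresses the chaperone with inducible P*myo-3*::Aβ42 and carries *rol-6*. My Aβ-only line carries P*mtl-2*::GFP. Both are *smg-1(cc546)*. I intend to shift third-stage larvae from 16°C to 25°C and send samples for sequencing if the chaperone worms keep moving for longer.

Get an Aβ-only Roller control with similar Aβ levels before you set any threshold. In this system, *rol-6* strains paralyze later than intestinal GFP strains carrying the same Aβ construct. The observation is an informal one, with no dependable figure that you could subtract. Your chaperone line could win without the chaperone contributing, and you would pay to sequence unrelated strain differences.

Rolling might alter muscle use or the way people recognize paralysis. It is also possible that particular Roller arrays just induce Aβ more slowly. Neither idea has been demonstrated, but the second is why you should check expression as well.

1. Run the chaperone line beside the Aβ-only Roller on several separate occasions. Look for a delay that keeps appearing.
2. Collect both strains 24 hours after upshift. Load 20 μg of protein in each lane, blot with 6E10, total the signal down the whole lane and normalize to total protein. If the chaperone line has less Aβ, you can't yet distinguish protection from a weaker array. Comparable signals argue against that at 24 hours, although slower induction remains possible.
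3. Test an independent pair, with and without the chaperone, in which both strains carry GFP. The effect should point the same way.

If suitable strains can be ordered, just order them. If this means months of integration, first score and blot whatever Roller and GFP lines you can get with the same Aβ construct and no chaperone. Matching curves at comparable Aβ suggest that the marker has little influence in those strains, so they can stay in use. A gap that follows Aβ abundance calls for matching both expression and marker. A Roller lag at equal abundance means that you need to build the matched control.

Hold the sequencing order until the chaperone's advantage survives these checks.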